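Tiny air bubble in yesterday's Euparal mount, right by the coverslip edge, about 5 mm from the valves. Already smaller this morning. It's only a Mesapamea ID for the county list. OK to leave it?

Yes, leave it. Small bubbles usually disappear from Euparal as it cures, and yours is already shrinking. At 5 mm from the valves, it won't affect the identification even if it stays.

Keep the slide flat and don't press the coverslip, which could shift the genitalia. If the bubble leaves a gap at the edge over the next few days, touch a small drop of Euparal to it and let it run under.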